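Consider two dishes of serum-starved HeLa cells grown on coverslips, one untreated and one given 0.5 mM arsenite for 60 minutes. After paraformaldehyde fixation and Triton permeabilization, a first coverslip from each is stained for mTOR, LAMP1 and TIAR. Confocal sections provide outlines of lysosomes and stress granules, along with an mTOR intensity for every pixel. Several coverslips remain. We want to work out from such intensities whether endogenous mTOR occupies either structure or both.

Fluorescence records only the mTOR that an antibody binds, and mTOR antibodies differ in which pool they reveal. As a simple model, write the background-subtracted signal from antibody a in compartment c as S(a,c) = k(a,c) × M(c), where M is mTOR concentration and k is detection efficiency.

If k is near zero, a compartment stays dark whatever it holds. Cell Signaling 7C10 behaves as though k is high at lysosomes and low in granules, while Santa Cruz sc-1549-R reveals granules and can make lysosomes look vacated. Knockdown lowers M, but cannot expose a pool that gave no signal to begin with. The procedure follows from this.

1. Each compartment needs an antibody with a useful k there. Take 7C10 for lysosomes and sc-1549-R for granules, or find a substitute by screening different epitopes on arsenite-treated cells.
2. Two rabbit primaries would be summed by the same secondary. Thus each dish must supply parallel coverslips, one for 7C10 with LAMP1 and one for sc-1549-R with TIAR. Use both markers if hosts permit.
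3. M counts mTOR regardless of its partners. To follow mTORC1, stain another pair for Raptor, which moves from lysosomes to granules after arsenite even though 7C10 signal remains.
4. Compute E = mean signal in the marker mask / mean signal in nearby cytoplasm, and compare E between treatments for each antibody. Because the k values are unknown, comparing antibodies cannot yield shares of total mTOR.
5. The model assumes specific binding. Test that by mTOR knockdown, especially in granules, and by RagA and RagB depletion, which should make lysosomal staining diffuse.

Expect most stressed cells to show a lysosome cluster by the nucleus, with granules outside it. The differences in k are known only qualitatively, their cause is untested, and cross-reactivity is not ruled out. Repeat the controls under any new conditions.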